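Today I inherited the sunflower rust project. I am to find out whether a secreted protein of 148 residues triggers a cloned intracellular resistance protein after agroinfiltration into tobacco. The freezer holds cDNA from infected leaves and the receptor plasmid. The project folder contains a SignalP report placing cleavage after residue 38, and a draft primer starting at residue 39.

That primer stakes everything on an unusually long prediction. If it overshoots even slightly, I could lose residues needed for recognition and discard the right gene. I cannot rely on the uncut protein either, as some effectors respond only once trimmed.

I will therefore amplify from native start to stop first, then derive deletions of 20, 26, 32 and 38 residues with new start codons, adding any site another predictor favours. All forms, including full length, go into one vector, tested with and without the receptor. Even one giving reproducible, receptor-dependent necrosis counts.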